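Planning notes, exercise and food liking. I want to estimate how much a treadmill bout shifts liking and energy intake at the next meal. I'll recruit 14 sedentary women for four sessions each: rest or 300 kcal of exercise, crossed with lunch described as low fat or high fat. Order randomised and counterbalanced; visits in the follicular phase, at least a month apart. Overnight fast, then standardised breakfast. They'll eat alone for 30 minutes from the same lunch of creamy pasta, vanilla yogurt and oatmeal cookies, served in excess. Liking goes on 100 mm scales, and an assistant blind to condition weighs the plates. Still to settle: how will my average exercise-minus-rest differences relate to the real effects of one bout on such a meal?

Each woman serves as her own control, so stable differences in appetite and use of the rating scales drop out of her exercise-minus-rest difference. Standardised breakfasts and matched cycle phase reduce other variation, and serving food in excess prevents a ceiling on intake. What remains is anything that differs systematically between exercise and rest visits.

Repeating the lunch could produce familiarity or boredom. However, four exposures at least a month apart are unlikely to cause much monotony, and counterbalancing distributes any first-visit novelty across conditions. Fourteen women cannot fill four sequences equally, but the leftover imbalance is small. As a rough illustration, even a 100 kcal first-visit effect, with eight women starting on exercise and six on rest, would shift the estimate by only about 7 kcal. Including session number in the analysis handles this. Serious bias would require one condition to carry over differently for a month, which is implausible for a single bout.

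The women will also know that they have exercised and may feel entitled to eat more. That belongs to the real effect of a bout, although it prevents attributing the result to physiology alone. Eating alone limits pressure to eat for an observer, and blinded weighing protects the measurement.

The average differences should therefore be essentially unbiased estimates of one bout's effect on liking and intake at this meal, in women like these, averaged over the two descriptions. Each woman's two rest visits should be averaged and subtracted from the average of her two exercise visits, with lunch and ratings timed alike throughout. Precision is the main limit: the 95% interval will extend about 0.58 standard deviations of those paired differences on either side, so small effects may remain unresolved. Intake net of the exercise cost is a separate outcome and should be labelled accordingly.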